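A hasty reader, seeing the drug 4-phenylbutyrate barely reduce cargo loading into transport vesicles, would call it ineffective. But the usual assay buffer is rich in acetate, which binds the same coat-protein pocket as drug and cargo, and possibly competes with both. Even weak interactions count when one ingredient is in enormous excess, so a result belongs partly to its buffer.

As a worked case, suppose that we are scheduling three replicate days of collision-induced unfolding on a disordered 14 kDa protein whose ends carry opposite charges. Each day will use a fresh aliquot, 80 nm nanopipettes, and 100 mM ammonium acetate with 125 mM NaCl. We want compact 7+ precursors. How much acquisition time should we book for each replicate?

That depends on precursor abundance, which depends on the background. The salts correspond to the acetate, and the attraction between the chain's ends to cargo binding, although salts interfere by screening charges and need no pocket. The chain will expand and compact ions will be scarce, so even long sessions could yield little.

Change the buffer before booking. Raising ionic strength drives this kind of protein towards extended, higher-charge ions, and sodium adducts do not reverse the shift. Replacing NaCl with more ammonium acetate would leave the screening in place. Use about 20 mM ammonium acetate alone, record mobility for every charge state in a short pilot, and confirm that 7+ is intense and compact. Set the acquisition time from that signal, and keep the recipe for all three days.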